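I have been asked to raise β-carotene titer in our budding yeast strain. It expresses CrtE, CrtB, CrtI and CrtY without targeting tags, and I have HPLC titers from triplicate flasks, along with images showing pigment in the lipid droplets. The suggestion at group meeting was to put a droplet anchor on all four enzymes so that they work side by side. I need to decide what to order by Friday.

Four fusions would share one limited surface. Anchored proteins appear to compete for it, so I could end up well below what one good fusion gives, unable to tell crowding from a damaged enzyme.

Which enzyme has most reason to be there? CrtE and CrtB use charged diphosphates, whereas CrtI and CrtY use hydrocarbons. I'll start with CrtY, since lycopene should collect in the oil, and keep CrtI in reserve.

Direction could affect access to that lycopene, so my four strains will be the parent, CrtY facing inward, CrtY facing the cytosol, and CrtE facing the cytosol. Everything else stays untagged. Turning CrtE inward could cut it off from its soluble substrates. I'll check location by microscopy and direction with proteinase K on gentle lysates, where inward cargo should survive.

Only fusions that help alone get paired. Labs disagree on whether pairing costs yield, and the cases are few, so I'll grow any pair beside my best single fusion and blot for falling protein levels. Beating the parent won't be enough to keep it.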